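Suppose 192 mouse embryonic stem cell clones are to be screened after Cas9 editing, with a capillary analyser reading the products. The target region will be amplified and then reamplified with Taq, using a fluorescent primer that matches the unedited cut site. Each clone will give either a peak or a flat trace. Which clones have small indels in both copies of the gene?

Taq can extend an imperfectly paired primer. Copies of that product then match perfectly, so at 1.5 mM MgCl₂ a clone with two small indels can give a peak. Scoring therefore requires conditions that stop mismatched templates but spare matched ones. At mouse loci, 0.8–1.0 mM stops most indels near the cut, and hotter annealing can also suffice. Labs' results differ, so run both a magnesium series and a temperature gradient. Since excessive stringency erases true peaks too, choose a setting where a sequenced mutant stays flat and 1% wild type still peaks.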